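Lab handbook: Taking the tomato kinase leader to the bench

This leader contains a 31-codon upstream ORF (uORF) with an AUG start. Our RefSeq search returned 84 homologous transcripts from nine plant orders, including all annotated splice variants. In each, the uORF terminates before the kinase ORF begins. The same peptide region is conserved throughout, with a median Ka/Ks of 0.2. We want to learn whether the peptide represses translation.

1. Build the usual native and frameshifted leader reporters, restoring the frame before the uORF stop so that its boundaries stay intact. Calibration against known regulators matters when some homologues join the uORF to the main protein, as even true regulators can. All these transcripts keep them apart, so proceed directly.
2. Divide control-normalized activity by normalized reporter mRNA, because transfection and transcript abundance also affect the signal.
3. Read higher mutant translation as support for sequence-dependent repression. Equal translation leaves the question open, because repression may require a particular condition.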